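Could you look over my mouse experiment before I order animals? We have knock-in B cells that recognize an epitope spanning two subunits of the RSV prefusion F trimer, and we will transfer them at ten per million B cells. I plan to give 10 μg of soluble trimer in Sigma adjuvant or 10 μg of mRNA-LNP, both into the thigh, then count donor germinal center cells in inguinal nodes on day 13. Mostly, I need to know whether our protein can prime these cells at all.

What catches my eye is that your only protein test sends a trimer-dependent epitope through muscle, in Sigma adjuvant, to very rare cells. With HIV Env apex trimer, that combination can hide priming that intraperitoneal delivery reveals. Whether F behaves likewise is uncertain, so pilot both routes.

Make 10 μg of adjuvanted protein given intraperitoneally your main test, and count epitope-specific donor germinal center cells in spleens on days 8 and 13. Keep your mRNA group, and let thigh-injected protein serve as the route control. A negative from muscle alone should not disqualify your protein.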